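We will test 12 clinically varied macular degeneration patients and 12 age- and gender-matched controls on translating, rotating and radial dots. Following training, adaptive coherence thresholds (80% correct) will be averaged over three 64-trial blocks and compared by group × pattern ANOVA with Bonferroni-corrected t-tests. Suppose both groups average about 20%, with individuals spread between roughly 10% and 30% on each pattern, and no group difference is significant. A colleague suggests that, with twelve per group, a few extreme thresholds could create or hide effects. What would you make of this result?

The individual spread is the telling detail, because thresholds running from 10% to 30% around a mean of 20% include nothing extreme. One person scoring 70% would move a group mean by about four points and greatly inflate the variance. Here, the most distant observer moves it by less than one point, and averaging three blocks has already softened any bad run. Your colleague's concern therefore does not apply to these data.

That range suggests a standard deviation of roughly six points. With twelve per group, the standard error of a difference is then about 2.5 points, giving a 95% confidence interval of roughly ±5 points for each pattern, somewhat wider after Bonferroni correction. A ten-point deficit would very probably have been detected, while one of two or three points could be missed.

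I would accept that the patients, as a group, perform similarly to controls on translating, rotating and radial motion, with no large impairment. Report the differences with their confidence intervals and plot the individual thresholds, keeping everyone in the planned analysis.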